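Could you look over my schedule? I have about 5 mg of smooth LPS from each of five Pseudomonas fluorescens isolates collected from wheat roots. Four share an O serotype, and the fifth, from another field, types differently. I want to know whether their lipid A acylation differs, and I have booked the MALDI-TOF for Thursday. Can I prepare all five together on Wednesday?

Most people would give all five an hour at 100°C in 1% acetic acid with 1% SDS. Do that on small portions only, beside a strain known to cleave, and allow two extra days. Your fifth isolate may also differ in its core and could need around four times the acid, SDS and time. The evidence linking serotype to resistance is thin, so test all five.

Even poor cleavage can give a handsome spectrum from an unrepresentative fraction. Judge it instead by silver-stained SDS-PAGE, loading equal amounts before and after treatment. You want the treated ladder gone, or fainter than a one-tenth load of untreated LPS.

For any holdout, run a four-hour time course with hourly aliquots in 2% acid and 2% SDS, repeating at 4% each if necessary. Prepare each isolate using its gentlest successful treatment.

Confirm any escalated result on a separate LPS preparation, using 1 M acetic acid at 100°C for 1.5 to 4 hours. Finally, compare an easy isolate under standard and harsher conditions, because acid can remove acyl chains and imitate the very difference you are seeking.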